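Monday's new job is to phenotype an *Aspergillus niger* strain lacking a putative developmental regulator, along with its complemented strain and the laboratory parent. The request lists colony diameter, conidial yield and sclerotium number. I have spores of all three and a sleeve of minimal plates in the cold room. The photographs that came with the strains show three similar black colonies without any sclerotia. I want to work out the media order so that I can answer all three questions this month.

The minimal plates will cover diameter and conidia. For sclerotia they would give me three uninformative zeros, because this parent ordinarily makes almost none. That does not make the trait unmeasurable. Triton X-100 induces it strongly, provided I use a permissive base, which rules out both minimal and complete medium.

So I am ordering malt extract, mycological peptone and agar, to use at 30, 5 and 15 g per litre. Half the batch gets Triton at 1% by volume, and half stays plain in case the deletion triggers sclerotia by itself. I will spread 100 µL at 250 conidia/mL, giving about 25 spores a plate, and incubate in the dark at 30°C.

Day 6 is for stereomicroscope counts along the margins, averaged over well-separated colonies, and day 14 is for stragglers. I must write down colony number and size too, or I could mistake detergent injury for failed development. With only qualitative evidence to go on, I will let three independent runs establish my parent's range, and judge the mutant's Triton-induced counts against the parent within each run.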